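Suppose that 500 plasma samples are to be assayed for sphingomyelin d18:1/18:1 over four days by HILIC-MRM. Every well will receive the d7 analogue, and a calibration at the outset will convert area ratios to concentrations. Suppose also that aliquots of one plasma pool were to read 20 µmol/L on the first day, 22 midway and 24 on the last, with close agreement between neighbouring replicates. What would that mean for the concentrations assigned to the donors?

The pool has one true concentration, so such readings would point to a changing measurement scale.

Start with the peaks. The analyte area is its response factor a times its concentration C. The standard's area is its response factor b times its concentration S. With a linear response and negligible intercept, their ratio is

R = [a/(bS)] × C = kC.

The initial calibration fixes a slope k₀, so the reported concentration is

R/k₀ = C × k/k₀.

For the pool, k/k₀ would be 24/20 = 1.2. Late donors sharing that shift would read about 20% high. Such drift can occur in long HILIC batches, most often for sphingolipids, even against their own deuterated analogues. The response ratio a/b might change with run time, or preparation might alter S between plates, and these readings cannot tell which.

Replacing k₀ with an average slope rescales every result equally, leaving the last pool reading 1.2 times the first. Removing the trend takes a slope measured near each sample, which helps under either explanation provided calibrators shift with samples. The procedure follows.

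1. Place at least one curve on each 96-well plate, evenly spaced among the donors.
2. Intersperse six pool aliquots per plate.
3. Reinject sealed portions of one calibration series and one pool extract at the beginning, middle and end. Steady reinjections alongside differing plates would suggest preparation.
4. Compare slopes with pool ratios. Slopes moving alone cast suspicion on the calibrators, while stability in both permits one curve for those plates on that instrument.
5. When they move together, calculate C = R/k using the curve nearest in injection order, and compare the pool's coefficient of variation with its first-curve value. For this lipid, the procedure can roughly halve it.

Build those curves into the run, and if their slopes climb with the pool, report every donor from the nearest one.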